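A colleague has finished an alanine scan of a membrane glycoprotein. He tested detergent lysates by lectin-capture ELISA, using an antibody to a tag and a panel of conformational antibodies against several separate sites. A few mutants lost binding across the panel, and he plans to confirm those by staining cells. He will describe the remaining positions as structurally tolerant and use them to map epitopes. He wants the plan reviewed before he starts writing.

The most important change is to stain the mutants that passed as well. Retesting failures alone cannot uncover defects that the ELISA missed, and his claim rests on the passes. In a sensitive region, cell staining can flag many times more mutants than lysate ELISA under an identical rule. Extraction and capture may alter epitope exposure or select some molecules, although the cause is unproven.

He should first titrate lysate and antibodies against wild type into the linear range, since excess reagent could hide partial losses. For flow cytometry, he should aim for a signal above five times background. Each reading becomes percent binding through 100 × (mutant − mock)/(wild type − mock). Mutants with tag signals below about 40% of wild type should be set aside. The others are flagged as possibly misfolded if all conformational antibodies fall below 50%.

Next, he should apply that same rule to fixed, permeabilized cells. If he cannot stain everything, his sample must include passing mutants at conserved and buried positions. He should label each mutant as retained in both assays, impaired in both, or format-dependent, and look for clustering by structural region. Replicates will separate real disagreements from scatter near the cutoff. Surface delivery or signaling provides an independent check, though lost function does not prove misfolding.

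Only then should he map epitopes among the unflagged mutants. A candidate residue needs binding below 25% for the test antibody and above 75% for noncompeting controls. Any available structure should be inspected for residues that merely support the site from behind.

Evidence for large discrepancies is limited, and his assays may agree over most of the protein. Flow cytometry can also miss things, so he should report both. Without the cell data, he should state that binding survived solubilization and lectin capture and leave tolerance undecided.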